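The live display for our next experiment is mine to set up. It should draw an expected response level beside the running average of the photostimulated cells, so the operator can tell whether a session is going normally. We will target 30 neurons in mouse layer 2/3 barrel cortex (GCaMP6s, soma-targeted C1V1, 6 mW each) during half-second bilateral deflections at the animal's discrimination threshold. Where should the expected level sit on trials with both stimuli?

One line, set a little below the summed responses, would mislead the operator. Contralateral-preferring targets would look too strong against it, because on average they reach their sum. Only the untuned and ipsilateral-preferring groups run low, by something like 0.1 ΔF/F. I need a line per class, and I'll display group means, since the rule isn't established cell by cell.

I'll classify light-activated targets from unilateral trials, using a rank-sum threshold of p < 0.05. Those trials can fill 40% of a shuffled schedule, with 15% apiece for light (P), bilateral touch (S), both (C) and nothing. A few calibration sessions, at full and reduced power, will give each class's offset, D = P + S − C, in the 500–1,000 ms window, and show whether it tracks P.

Responsive neighbours outside the target list go in a separate panel, at about four-fifths of their whisker-only level. Assuming calibration shows the expected split, I'll set the well-driven contralateral line at P + S and the other two at P + S − D.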